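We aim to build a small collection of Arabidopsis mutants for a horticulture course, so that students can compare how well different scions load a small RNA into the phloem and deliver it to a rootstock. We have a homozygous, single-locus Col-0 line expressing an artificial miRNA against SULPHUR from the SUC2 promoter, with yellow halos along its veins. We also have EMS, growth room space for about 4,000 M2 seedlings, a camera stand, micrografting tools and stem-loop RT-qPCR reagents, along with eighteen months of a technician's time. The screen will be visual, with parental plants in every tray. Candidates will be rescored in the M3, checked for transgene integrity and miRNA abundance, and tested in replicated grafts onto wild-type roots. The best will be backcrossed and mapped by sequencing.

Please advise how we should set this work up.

My main question is how many useful mutants 4,000 seedlings can contain. With a good EMS treatment, that might give around one strong homozygous allele of a typical gene, provided the seedlings descend from many M1 plants. That falls well short of saturation, but you need only a handful of lines, and many genes affect the halo. Transgene lesions and chance variation worry me little, since your integrity checks, parental controls and M3 rescoring cover them.

The greater risk is what those lines will represent. The halo reports miRNA production in companion cells, spread into neighbouring leaf cells and silencing there. It does not directly report export to the root. I would expect most faded halos to reflect defective production or action, with true transport mutants rare or absent. A scion making a fifth as much miRNA may deliver a fifth as much while loading it perfectly well. Your abundance measurements can expose this, and such lines would still make useful teaching comparisons.

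The graft assay also has little signal to spare. Wild-type roots will probably receive only a small share of the scion's miRNA, so reduced delivery could fall below detection. Meanwhile, a single adventitious root from the scion would express the transgene itself and could swamp the imported signal. Discovering either problem at the M3 would leave little of your eighteen months for recovery and mapping.

I would run the screen as proposed, using the months while the M1 grows to trial parental grafts against wild-type self-grafts, discarding any with scion roots and confirming that a severalfold drop would be measurable. Then rank candidates by root miRNA relative to scion miRNA, and describe a line to students as impaired in delivery only when that ratio falls reproducibly.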